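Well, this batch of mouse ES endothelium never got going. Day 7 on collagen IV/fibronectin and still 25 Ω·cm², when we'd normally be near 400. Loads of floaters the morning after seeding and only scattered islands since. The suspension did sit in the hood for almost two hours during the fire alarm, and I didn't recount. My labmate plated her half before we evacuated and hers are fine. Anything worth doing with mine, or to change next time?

I'd discard them, as scattered islands at day 7 are very unlikely to make a usable barrier. The two hours in suspension almost certainly left too few viable cells, and your labmate's half clears the differentiation. Ask whether she can spare inserts, and start a new batch.

Next time, have the inserts coated before dissociating and seed within about 20 minutes. If you're interrupted and it's safe, cap the cells in complete medium and put them on ice. After any delay, spin, resuspend in fresh medium, recount with trypan blue and seed by live count. Below roughly 80% viability, seed fewer inserts a little more densely. Adding 10 µM Y-27632 overnight may help survival.

Check the next morning, and reseed or restart then if coverage is patchy.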